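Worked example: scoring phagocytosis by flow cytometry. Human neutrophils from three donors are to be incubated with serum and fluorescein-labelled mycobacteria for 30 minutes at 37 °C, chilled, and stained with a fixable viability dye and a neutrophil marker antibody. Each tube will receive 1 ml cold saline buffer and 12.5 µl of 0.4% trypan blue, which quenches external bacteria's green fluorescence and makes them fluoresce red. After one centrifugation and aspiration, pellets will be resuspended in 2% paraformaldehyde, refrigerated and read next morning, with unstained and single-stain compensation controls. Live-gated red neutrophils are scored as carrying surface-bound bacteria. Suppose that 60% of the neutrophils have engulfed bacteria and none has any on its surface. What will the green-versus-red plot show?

The cells are fixed with trypan blue still present. Only intact membranes exclude this dye, and paraformaldehyde-fixed cells become permeable to it. Once bound to cellular protein, it fluoresces red just as it does on bacteria.

Is enough left to matter? The quench contains about 50 µg/ml, so a residual 20–50 µl after aspiration carries roughly 1–2.5 µg. For a million cells, that is around a billion molecules each, with all night to enter and bind.

The plot will therefore probably show both populations shifted into the red: about 60% green and red, and 40% red only, instead of 60% green only and 40% double-negative. Dye reaching the phagosomes may also dim the green signal. Many or most cells would be falsely scored as carrying surface bacteria. The viability gate will not remove them, since it records their condition before fixation, and compensation cannot remove real trypan blue fluorescence.

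Read the cells unfixed, promptly after quenching, and set the red gate with bacteria-free neutrophils treated identically.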